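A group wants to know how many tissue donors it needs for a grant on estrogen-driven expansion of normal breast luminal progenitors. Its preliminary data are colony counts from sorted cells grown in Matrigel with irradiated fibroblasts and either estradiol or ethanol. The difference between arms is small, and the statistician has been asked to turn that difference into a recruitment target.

Each count arises from the epithelial cells plated multiplied by their colony-forming frequency, and that frequency reflects every stimulus in the gel.

Call the input frequency f. Dense progenitors alone stay near f, and estradiol takes them to roughly 2f. Fibroblasts alone also bring them near 2f, with estradiol adding little more. The treatment ratio therefore falls from about two toward one. Since the required donor number scales roughly as (SD of paired log ratios / mean log ratio)², these preliminary data could greatly inflate recruitment.

It follows that the effect must be estimated without fibroblasts. Seed 50,000 progenitors per 50 µL gel, establish for a week, and give 10 nM estradiol or vehicle for another. Confirm that vehicle remains near f, then calculate power from the donors' log ratios.

Verify responsiveness with PGR, GREB1, H19 and ESR1 at 24 hours, optionally repeating on day seven. Although PGR induction is usual, unchanged PGR and TFF1 alone cannot disqualify a donor.

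These approximate sizes rest on limited evidence and vary between laboratories, so check them with a density-matched feeder arm.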